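An aquaculture researcher would naturally assume that tank water stays microbiologically disturbed after antibiotics. After low doses, however, its bacteria can resemble those of untreated tanks within a week, possibly because fresh water flushes the system. Later samples conceal the disturbance.

An embryologist might likewise expect a rescued organ to be there at birth. But kidney-deficient mouse embryos with enough rat cells to form kidneys die well before then. For different reasons, both investigators would come looking after the evidence had gone.

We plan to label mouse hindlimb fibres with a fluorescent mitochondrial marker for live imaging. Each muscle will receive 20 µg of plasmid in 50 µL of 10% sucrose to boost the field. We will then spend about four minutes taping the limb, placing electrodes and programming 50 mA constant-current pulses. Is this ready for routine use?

Here too, a step comes well after its trigger, leaving time for the desired state to disappear. Reduced conductance is the counterpart of the altered water or the living embryo. Miss it, and faint labelling could be mistaken for a poor marker.

Muscle recovers about 40% of its lost conductance in one minute and all of it by five, probably as salts enter and the bolus spreads. The extra field goes with it, and even a minute's delay roughly halves expression. Reorder the work:

1. Tape the limb and measure baseline conductance first, preferably with needle-mounted electrodes.
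2. Program and arm the stimulator, allowing twice the baseline voltage.
3. Inject, centre the electrodes and pulse immediately.
4. Divide delivered current by voltage. If this is not below baseline, assume no field gain and check timing, placement and leakage.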